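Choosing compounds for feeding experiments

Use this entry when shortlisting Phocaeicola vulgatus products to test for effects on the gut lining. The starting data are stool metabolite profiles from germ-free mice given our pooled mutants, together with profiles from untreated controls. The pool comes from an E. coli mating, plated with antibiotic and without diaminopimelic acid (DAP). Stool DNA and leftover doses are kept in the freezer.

People usually confirm colonisation by P. vulgatus qPCR and pick the largest metabolite increases. That overlooks any E. coli donor that survived selection, whose products could top the shortlist.

1. Culture leftover doses aerobically, with and without DAP, because air suppresses P. vulgatus and exposes survivors.
2. Always profile stool DNA by shotgun sequencing, since plating can miss rare cells. Include germ-free, blank and donor-spiked controls.
3. Confirm hits with donor markers and culture, because dead cells leave DNA.
4. If the donor is present, retest candidates using pure P. vulgatus, since either species could be responsible.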